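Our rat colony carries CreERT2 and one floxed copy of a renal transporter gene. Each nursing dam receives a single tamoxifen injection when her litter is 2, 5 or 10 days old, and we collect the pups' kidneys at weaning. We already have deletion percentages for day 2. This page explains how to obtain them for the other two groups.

1. Pilot every injection day across several litters, measuring the transporter gene itself. Scaling day 2 values by body weight can overpredict measured late deletion tenfold or more, and a reporter may not track your gene.
2. Design the day 10 assay for 1% deletion or less. This expectation rests on limited mouse evidence, so your pilot must establish the rat value.
3. Run duplex droplet digital PCR with amplicons inside and outside the floxed region. Percent deletion is 200 × (1 − R/R0), where R is inside/outside and R0 is its wild-type value. The factor is 200 because only one allele is floxed.
4. Run undeleted controls, because their scatter can hide several percent deletion. Report values within it as upper bounds that assume no excised DNA remains.
5. Confirm every age with a recombined-junction assay calibrated on known mixtures, because excised circles can persist and count as undeleted. Merge wells to reach 100 positives, for about 10% counting error.
6. Include day 2 and uninduced samples in each run to reveal assay failure and background.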